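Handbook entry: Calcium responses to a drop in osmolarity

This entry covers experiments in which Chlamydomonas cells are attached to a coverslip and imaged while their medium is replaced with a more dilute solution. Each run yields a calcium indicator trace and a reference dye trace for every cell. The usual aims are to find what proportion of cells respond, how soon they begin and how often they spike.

1. Start with a walled wild type. Wall-deficient mutants look as though they should swell more and signal harder, yet they can give no spikes, even when highly responsive to salt. The evidence is limited and the cause unproven, so always pair any such mutant with a walled control.
2. Load Oregon Green BAPTA and Texas Red dextrans biolistically. Wait two hours and pick motile cells to exclude damaged ones.
3. Perfuse at 3 ml/min with 5 mM HEPES (pH 7.4), 1 mM KCl and about 300 µM free Ca²⁺. High calcium provokes spontaneous spikes.
4. Change rapidly to deionized water with 50 µM CaCl₂, because twofold dilution is too mild.
5. Acquire 3-5 frames per second, since spikes last roughly two seconds.
6. Lightly smooth the green/red ratio and divide by an asymmetric least squares baseline. Score values above 1.03 lasting at least two consecutive frames, checking unstimulated traces for false positives. A 10% cutoff loses most spikes.
7. Challenge silent mutants with 120 mM NaCl to test whether their dye reports calcium.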